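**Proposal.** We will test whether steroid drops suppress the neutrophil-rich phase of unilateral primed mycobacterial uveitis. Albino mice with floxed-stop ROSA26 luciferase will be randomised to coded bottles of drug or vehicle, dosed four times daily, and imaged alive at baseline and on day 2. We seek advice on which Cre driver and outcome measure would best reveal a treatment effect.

**Review.** Observer bias needs no further attention, given the coded bottles.

However, the endpoint is a fall in light from one spot on an animal that may emit elsewhere too. If neighbouring emission conceals the untreated response, successful treatment has nothing visible to reduce.

Vehicle-treated eyes must therefore stand out from the face. With S100A8-Cre, the natural pick for neutrophils, inflamed eyes don't reliably outshine their partners in life, perhaps owing to reporter activity in skin. Both arms could read near zero, making an effective steroid seem useless.

Specify LysM-Cre, on the strength of its contrast in the intact mouse, and describe the outcome as myeloid influx. Subtract the fellow eye's flux from the inflamed eye's and divide by that session's head-fur flux, since a drifting background distorts raw change from baseline. Average three or four exposures, as repeats vary by about 15–20%. Before dosing begins, verify in untreated mice that this score clears baseline and sham levels and agrees with flow cytometry.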